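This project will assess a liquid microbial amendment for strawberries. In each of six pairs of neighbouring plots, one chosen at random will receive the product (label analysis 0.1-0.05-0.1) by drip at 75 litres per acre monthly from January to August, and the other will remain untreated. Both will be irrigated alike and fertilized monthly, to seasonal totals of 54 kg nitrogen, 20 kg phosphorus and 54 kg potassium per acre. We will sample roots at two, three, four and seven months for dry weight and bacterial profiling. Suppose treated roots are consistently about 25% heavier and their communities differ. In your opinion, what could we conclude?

The first question is whether the product simply adds fertilizer. Eight applications of 75 litres supply 600 litres, or roughly 600 kg, per acre. At the label analysis, that contains about 0.6 kg nitrogen, 0.3 kg phosphate and 0.6 kg potash. These are around 1% or less of what both sets of plots already receive, and the early samples will have had only a few doses. A 25% gain in root mass would need a far larger supplement, so these nutrients are not a credible explanation. The added water is likewise trivial beside irrigation.

A separate question is which part of the product acts. An untreated control cannot distinguish living microbes from metabolites or other organic ingredients in the liquid, some of which can affect roots at low doses. This limits claims about mechanism without weakening the treatment comparison. Similarly, bacterial communities could differ because introduced organisms established, because residents responded to the product, or because larger roots provide a different habitat.

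With treatment randomized within neighbouring pairs and the difference consistent across the six pairs, the sound conclusion is that the amendment increased root dry weight by about 25% and altered the root bacterial community under these field conditions, and that its nitrogen, phosphorus and potassium do not account for this. It would not yet follow that the community shift caused the growth or that fruit yield improves. Attributing the benefit to live microbes would take a further comparison with sterilized product.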